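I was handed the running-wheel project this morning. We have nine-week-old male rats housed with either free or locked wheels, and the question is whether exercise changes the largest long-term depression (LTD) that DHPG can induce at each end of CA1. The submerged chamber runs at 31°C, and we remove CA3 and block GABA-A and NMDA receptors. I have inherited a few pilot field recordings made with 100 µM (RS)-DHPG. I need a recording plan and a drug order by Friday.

Concentration is my biggest decision. The pilot dose gives only about half-maximal LTD, because the EC50 lies near 120 µM in dorsal slices and 70 µM in ventral ones. On that steep stretch of the curve, runners could show more LTD just by being more sensitive, with no change in capacity. I need about 1 mM to reach the dorsal ceiling, so doubling the pilot dose will not do.

For each housing group, I will give separate slices vehicle, 10, 30, 100, 300 or 1,000 µM for ten minutes, adding 3 mM dorsally to check the plateau.

That changes the order. Every 20 mL takes 3.7 mg at 1 mM and 11 mg at 3 mM. Reaching 1 mM from a 10 mM stock in water would dilute my saline by a tenth, so I will dissolve fresh powder in saline and check the pH.

Position and cutting method both affect LTD. I will cut every brain identically and keep about four complete slices from the chosen end.

Before treatment and after 40 minutes of washout, I will stimulate at one to ten times threshold and regress field EPSP slope on fibre volley amplitude, allowing for changes in recruitment. My measure is LTD (%) = 100 × (1 − gradient after / gradient before).

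Next I will fit LTD = maximum × C^h / (EC50^h + C^h), with concentration C and a free Hill slope h. Separate extra sum-of-squares F tests on maximum and EC50 will distinguish capacity from sensitivity.

The evidence behind these doses is slim, so I will claim a ceiling only where my two highest concentrations agree and the fit constrains it tightly. Any spike readout or later time needs its own check. Because millimolar selectivity is uncertain, I must also verify that volleys hold steady and that blocking mGlu1 and mGlu5 together prevents LTD.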